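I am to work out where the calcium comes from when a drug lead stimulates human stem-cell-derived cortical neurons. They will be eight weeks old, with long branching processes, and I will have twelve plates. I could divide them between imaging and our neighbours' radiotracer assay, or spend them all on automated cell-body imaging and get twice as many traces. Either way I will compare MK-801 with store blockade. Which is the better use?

The second option sends every comparison through the same sampling step. If that step leaves something out, more data will only make me surer of an incomplete answer. Phage sequencing has this trouble: a pile-up of read ends and a jump in coverage can agree on a genome end that falls short of the real one. Nobody knows why the tip is missed, but both clues come from one library.

My library would be the cell bodies. In cerebellar granule cells, their calcium rise can need stores and resist MK-801 while substantial NMDA receptor influx goes unseen, probably in neurites. That evidence is narrow, so for my neurons it is only a suspicion, but I could end up dismissing a real receptor effect.

I'll divide the plates. Imaging will cover several concentrations, with neurites, somata and the whole field scored separately, and NMDA as a positive control. The rest will get ⁴⁵Ca and drug for ten minutes under the same blockers, with matched drug-free wells. If somata are hiding receptor influx, I should find evoked uptake that MK-801 prevents.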